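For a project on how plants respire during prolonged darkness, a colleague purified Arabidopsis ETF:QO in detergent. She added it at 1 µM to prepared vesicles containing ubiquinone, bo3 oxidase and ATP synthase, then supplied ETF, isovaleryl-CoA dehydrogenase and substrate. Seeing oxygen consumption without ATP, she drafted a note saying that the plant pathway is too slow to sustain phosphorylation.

That conclusion could blame the pathway for damage done during assembly. Bacterial ETF:QO added to finished vesicles can impair ATP synthesis from about 0.5 µM while still transferring electrons, probably through proton leak. The plant enzyme's limit may differ, so titrate it into an NDH-2/NADH-driven ATP assay. Tolerance of NDH-2 itself is no guide. Remake the vesicles by adding synthase, oxidase and ETF:QO to liposomes in 0.5% cholate, incubating for 15 minutes at 4 °C, and then desalting. Confirm that NADH-driven synthesis is preserved before judging the pathway by its gramicidin-sensitive ATP.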